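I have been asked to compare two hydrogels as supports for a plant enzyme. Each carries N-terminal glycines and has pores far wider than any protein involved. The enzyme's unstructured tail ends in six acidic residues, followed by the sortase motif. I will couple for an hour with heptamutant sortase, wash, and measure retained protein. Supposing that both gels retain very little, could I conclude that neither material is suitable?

Exclusion from the gel comes to mind first, but the pores are wide enough to dismiss it. What bothers me more is that both tests rely on one recognition site in one sequence context. A catalyst may reach a site freely and still process it badly because of the residues next door. Every material tested with that substrate would then look poor.

Here the shared context is six acidic residues against the motif. Low retention could come from my protein's junction, and I might discard two perfectly good gels.

I know that in solution such a run can make sortase ligation slow and incomplete, however floppy the tail. The explanation may be that the motif's leucine has trouble entering its binding pocket, but that is unproven. For this protein in a gel I have only a suspicion, which is enough to stop me blaming the materials.

I'll make a version with ten glycine and serine residues between the acidic run and the motif. A single glycine would stay closer to native, and can give over 90% in four hours, but the longer spacer can finish within half an hour, which suits my coupling time. First I'll compare it with the original in solution, using 50 µM protein, 10 µM sortase and 10 mM triglycine at room temperature, and taking intact masses half-hourly for four hours. If the junction is limiting, the original should lag with no gel present. I'll then judge the gels using a construct that I know ligates promptly.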